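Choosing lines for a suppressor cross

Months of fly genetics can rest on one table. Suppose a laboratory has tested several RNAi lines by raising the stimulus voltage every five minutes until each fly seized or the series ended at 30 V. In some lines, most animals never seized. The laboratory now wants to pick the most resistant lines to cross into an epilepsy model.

Confirm the resistance before crossing. Early, weak trains can apparently protect against later ones despite five-minute rests, and more in some genotypes, so a fly that never seizes may have an ordinary threshold.

Randomize fresh flies from each candidate and its control between the original ladder and one starting comfortably above typical responder thresholds, such as 20, 25, and 30 V. Compare the fractions seizing, and favor lines that resist both schedules. Evidence for this protection is thin, but the comparison checks it: fixed thresholds predict matching fractions within each line.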